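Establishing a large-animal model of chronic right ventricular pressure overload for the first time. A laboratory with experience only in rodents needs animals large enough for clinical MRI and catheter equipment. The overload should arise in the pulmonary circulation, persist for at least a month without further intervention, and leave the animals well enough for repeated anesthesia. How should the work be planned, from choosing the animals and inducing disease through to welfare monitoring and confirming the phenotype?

I'd use repeated embolization with long silk sutures in 25 to 30 kg pigs, which suits clinical equipment and avoids thoracotomy. Long strands lastingly plug large arteries. Choose minipigs for follow-up beyond three months, piloting the dose again.

1. Involve a large-animal veterinarian, train with an experienced group, and obtain approval for a pilot of about four pigs and two shams, since the method isn't widely validated. Acclimatize for two weeks.
2. Record baseline MRI and catheter measurements, standardizing anesthesia, oxygen and ventilation.
3. Flush 15 cm strands of sterile size 0 silk singly with saline through a long pulmonary artery sheath, usually 15 to 30 per session. Treat left, right, then left a week apart, sparing the right cranial lobe.
4. Stop when mean pressure exceeds 40, 45 and 50 mmHg in successive sessions, or sooner if the artery occludes or systemic pressure, output or saturation falls. Have norepinephrine ready and allow for deaths from acute RV failure.
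5. Provide analgesia and check breathing, appetite and activity daily. Agree humane endpoints covering syncope, ascites, persistent dyspnea and weight loss.
6. Four weeks after dosing ends, confirm elevated pressure and resistance, using LV end-diastolic pressure if wedging is unreliable. Measure RV mass and function by MRI, then ventricular weights and histology.

Expect severe but compensated overload, so anesthetize cautiously. Four to six weekly doses of 100 to 300 micron dextran microspheres give milder disease that can regress. Left pulmonary artery ligation plus weekly right lower lobe glue embolization is durable, but needs a surgeon. Pulmonary vein banding suits postcapillary disease, while pulmonary artery banding is most reproducible if only the ventricle matters.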